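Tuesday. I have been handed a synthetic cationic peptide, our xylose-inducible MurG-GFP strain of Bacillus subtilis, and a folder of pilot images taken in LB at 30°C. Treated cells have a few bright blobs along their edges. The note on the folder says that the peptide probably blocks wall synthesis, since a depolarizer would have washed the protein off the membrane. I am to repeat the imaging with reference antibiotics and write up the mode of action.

Would a depolarizer really remove MurG? I need to ask whether it requires the potential to bind, and then what happens to the domains it occupies. Apparently it does not require it, and valinomycin clusters its fluid domains, probably by clustering MreB. Vancomycin and nisin give large foci too. The blobs therefore settle nothing, and I need to look at the rest of each cell.

1. I will titrate the peptide and all three references to slow exponential growth by 50–70% without lysis. Valinomycin starts near 10 µg/mL with 300 mM KCl and gets its own medium control.
2. I will dose at an OD600 near 0.3, since the native pattern changes with growth phase, and image at 10 and 30 minutes. Cells that have lost phase density are out.
3. I will give large foci, small foci and cytosolic signal separate columns. This matters most. Small foci surviving beside large ones would look like valinomycin, their disappearance like vancomycin, and cytosolic signal like nisin. I must check the early images, because small foci dwindle under valinomycin too. DiIC12 should show similar clustering.
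4. I will check depolarization with both DiSC3(5) and GFP-MinD. The peptide could interfere with the dye, and MinD also responds to some drugs that do not depolarize.
5. I will overlay two GFP-MreB frames taken 30 seconds apart. Complete overlap means arrested wall synthesis, as with vancomycin and nisin, whereas valinomycin leaves movement. Only unclustered, membrane-bound MreB counts, because a membrane-active peptide could create static clusters.

My conclusion will rest on steps 4 and 5. The MurG patterns are qualitative, come from one drug per class, and have only inferred explanations. Earlier work even called MurG insensitive to depolarization, so I want to see my own references behave before comparing the peptide with them.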